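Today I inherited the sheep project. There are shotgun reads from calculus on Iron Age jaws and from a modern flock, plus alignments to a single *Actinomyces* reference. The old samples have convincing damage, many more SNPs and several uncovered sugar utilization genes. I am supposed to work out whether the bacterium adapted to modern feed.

What tells me that this is one bacterium? So far I have only the alignments, and an unlisted relative would align too. Human calculus offers the warning: *Candidatus* Tannerella abscondita is common in old samples, maps to *T. forsythia* and lacks prtH and forsylisin, so two species resemble one gaining virulence. Nobody knows how often that happens in other genera, so I must test mine.

I need genomes built independently of that reference. I'll assemble and bin each jaw's reads, keeping bins at least half complete with less than 10% contamination. Then I'll cluster them at 95% average nucleotide identity alongside isolates and ancient and modern assemblies from across *Actinomyces*, and see whether marker trees agree.

If the periods fall into different clusters, those SNPs largely measure the distance between species. If a cluster spans both periods, I can choose its reference, map competitively against the others and ask about feed within it. I'll check the sugar genes in both assemblies and reads, remembering that anything around 35% GC might simply have dropped out.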